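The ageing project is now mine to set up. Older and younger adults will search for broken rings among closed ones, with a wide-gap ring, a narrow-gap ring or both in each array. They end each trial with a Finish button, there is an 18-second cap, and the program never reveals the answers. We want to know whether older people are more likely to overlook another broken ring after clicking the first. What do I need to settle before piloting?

Above all, I must let everyone believe an array could be empty. Both groups will hear, "There might be two broken rings, one, or none at all." Finish must work from the start, and I will mix in a few arrays of closed rings.

Simply telling them there is always at least one would make them persevere until their first click and no further. That improves scores on lone narrow gaps without helping them complete pairs, so the calculated deficit expands. Even a kindly "there's always one there" to a nervous older volunteer could contribute to a false age difference. Testers need a fixed script.

I will derive two single-target arrays from each double by closing either gap, and scatter them across blocks. Each person's score will be their wide-alone hit rate times their narrow-alone hit rate, minus their rate of finding both.

The evidence on wording is slim and comes from undergraduates, so I will check in both pilot groups that people actually give up empty-handed. Misses piling up at 18 seconds would send me back to the script. I will report that script, and if the ages differ, check whether singles or pairs account for it.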